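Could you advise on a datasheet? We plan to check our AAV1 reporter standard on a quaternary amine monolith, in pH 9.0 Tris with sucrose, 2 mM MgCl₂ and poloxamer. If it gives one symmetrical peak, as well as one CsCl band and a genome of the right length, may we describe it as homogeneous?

Each of those tests assigns identity by position, and their agreement means little if a variant matches on all three. Antibody Fab preparations can likewise pass size and melting checks while containing heavy-chain dimers that cannot bind antigen.

I would suspect full capsids with an externalized VP1 N-terminus. Their density and genome are normal, and in AAV8 they appear somewhat less potent, so your datasheet could promise too much.

Whether the column reveals them depends on magnesium. AAV8 gives a separate late peak at 10 mM MgCl₂, but mostly overlap with none. Your 2 mM can work for AAV9, which doesn't establish it for AAV1. Run 2, 5 and 10 mM side by side, and before writing "homogeneous", test intact particles from the main and any late fractions with an antibody to the VP1-unique region.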